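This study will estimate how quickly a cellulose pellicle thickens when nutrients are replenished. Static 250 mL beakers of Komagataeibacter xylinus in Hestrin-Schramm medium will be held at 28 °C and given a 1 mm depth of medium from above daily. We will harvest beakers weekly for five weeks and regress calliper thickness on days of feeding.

In unsupported cultures fed this way, calliper thickness is the height of a stack, because even 1 mm daily submerges the pellicle and unbonded sheets accumulate. To measure one growing slab, we will fix stainless steel mesh at the starting meniscus and leave it there, feeding only after the first pellicle forms in it. The aperture will be 1 mm, since cellulose fails to attach at 0.18 mm and more is lost on removal at 2 mm. We will fit the regression to the thicknesses of the peeled slabs.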